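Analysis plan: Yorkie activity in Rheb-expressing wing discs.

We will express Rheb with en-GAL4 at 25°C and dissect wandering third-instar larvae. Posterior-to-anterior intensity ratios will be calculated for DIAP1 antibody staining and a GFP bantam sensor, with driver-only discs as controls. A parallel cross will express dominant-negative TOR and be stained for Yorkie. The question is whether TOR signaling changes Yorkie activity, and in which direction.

The primary endpoints will be compartment ratios for fj-lacZ, ex-lacZ and a minimal Yorkie-responsive diap1 enhancer, each validated by Yorkie knockdown. DIAP1 and bantam will be secondary because Rheb can depress both while Yorkie-driven transcription continues. Both oppose apoptosis, so one death-promoting response could explain their agreement.

Under dominant-negative TOR, nuclear Yorkie will not count as activation, since pouch cells can accumulate it while losing target expression.

Because these patterns have limited support, discordant readouts will trigger chromatin immunoprecipitation. Declaring reduced activity will require falling reporters, ideally with lower enhancer occupancy.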